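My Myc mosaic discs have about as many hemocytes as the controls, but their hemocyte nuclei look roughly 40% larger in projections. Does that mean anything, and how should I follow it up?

It might mean recruitment that your counts are missing. Recruited hemocytes appear to flatten and grip tightly, so their nuclei look larger, while loose ones stick to any disc and can mask a difference in number. Still, a 40% increase in area is only about 18% in diameter. I'd check these possibilities in order:

1. Washing may be hiding a difference. High, scattered control counts suggest too little, and nearly bare discs in both groups too much. This doesn't hold in every lab, so compare both genotypes after zero to five gently rotating 10-minute washes. Look for controls dropping while Myc discs retain cells, often at three or four washes, then repeat that protocol on fresh samples.
2. The nuclei may be flatter or just look bigger. Cell spreading, coverslip pressure, brighter staining and overlapping nuclei all inflate projected area. Measure volumes blind in your existing stacks, or reimage with spacers and 0.3 to 0.5 µm steps. Unchanged volume points to flattening or a projection artefact.
3. You may be including engulfed DNA from dying loser cells. Look through single slices for separate dense DAPI bodies, and outline the true nucleus with anti-Lamin.
4. The hemocytes may overexpress Myc themselves. Heat-shock FLP with a ubiquitous promoter also makes blood cell clones, and Myc enlarges nuclei. If only hemocytes expressing the clone marker are enlarged, this is the likely explanation.
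5. They may be activated or have more DNA. Stain with phalloidin and anti-Atilla (L1) for lamellocytes, and compare integrated DAPI intensity in unsaturated sum projections.

Start with control scatter, volume and the clone marker, since you may already have those data. Compare per-larva averages across three independent crosses. If enlargement persists in unmarked hemocytes, bleed larvae to see whether it is systemic, and repeat with Myc restricted to the disc. Unchanged numbers don't exclude a response, as hemocytes can change state without accumulating.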